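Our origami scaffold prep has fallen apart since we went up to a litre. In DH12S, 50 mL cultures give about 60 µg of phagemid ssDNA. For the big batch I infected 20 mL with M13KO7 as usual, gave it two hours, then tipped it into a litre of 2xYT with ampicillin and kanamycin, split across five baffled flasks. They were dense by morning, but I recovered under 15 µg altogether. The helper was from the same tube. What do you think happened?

My best bet is the fiftyfold dilution after infection, although a drop this large from the expected 1.2 mg also makes recovery worth checking.

1. With DH12S and M13KO7, yield tends to follow the number of cells initially infected, and you infected only 20 mL. Their descendants can grow dense while making almost no phage. Grow the full litre in its five flasks with 100 µg/mL carbenicillin to OD600 about 0.6, infect at MOI 3 to 5 (roughly 2 × 10¹² pfu in total), add kanamycin to 50 to 70 µg/mL an hour later, and leave it undiluted. Dilution works in some labs, so confirm this by splitting a small infected culture, diluting one part fiftyfold and comparing yields per mL.

2. The phage may have been lost at harvest. Use 4% PEG 8000 and 0.5 M NaCl, fully dissolved, chill for at least an hour after the liquid is cold, and spin at 10,000 g for 30 minutes. Rinse the bottle walls, where phage smear, and scale up the extraction too, since a small column would cap your yield.

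3. Aeration may have contributed if the flasks were small. Give each 200 mL at least a 1 L flask at 250 rpm.

To separate these, put 50 mL of the big culture through your usual small prep. About 60 µg points to bulk recovery, while very little points to the culture. Keep all supernatants until you know.

If you need scaffold urgently, pool twenty 50 mL cultures grown your old way.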